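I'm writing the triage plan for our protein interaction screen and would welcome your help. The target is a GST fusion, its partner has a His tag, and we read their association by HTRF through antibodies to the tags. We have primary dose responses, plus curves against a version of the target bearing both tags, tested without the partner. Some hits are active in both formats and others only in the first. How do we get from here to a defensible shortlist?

Mark the hits active in both formats as provisionally retained. It is tempting to call them artefacts because there was no partner to displace, but that assay still offers them the target to bind. A ligand might, for example, change the association of fusion proteins paired through GST, although that mechanism is only a hypothesis. You need a measurement with the target removed.

1. Set up His-tagged GST as a tag-only control. Titrate the dual-tagged target to the signal of the primary assay, then use an equal concentration of His-GST so that dimerisation is similar. Change neither the antibodies nor the buffer.

2. Collect full concentration curves in the three formats. The ratio R is 10,000 times the 665 nm emission divided by the 620 nm emission. Express inhibition as a percentage using 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground), and review the donor channel for optical interference.

3. Base rejection on the tag-only result. Compounds that inhibit it near their primary potency leave the list. Those that spare it but inhibit the dual-tagged target remain as possible target binders. Do not penalise them for having similar EC50s in the two target-containing assays, as the same binding event may underlie each. Compounds inactive in both controls remain too, with no site assigned.

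4. Test direct binding by thermophoresis or SPR, using target that has no GST attached. Include the compounds inactive in both controls as comparators. Do not treat a counter-screen EC50 as a dissociation constant.

5. Check that the native complex is disrupted in a co-immunoprecipitation, correcting for bait recovery, and finish with a cellular test of target activity.

State in your plan that this interpretation rests on sparse evidence and that target aggregation or denaturation could look the same. Build the final shortlist from steps 4 and 5.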